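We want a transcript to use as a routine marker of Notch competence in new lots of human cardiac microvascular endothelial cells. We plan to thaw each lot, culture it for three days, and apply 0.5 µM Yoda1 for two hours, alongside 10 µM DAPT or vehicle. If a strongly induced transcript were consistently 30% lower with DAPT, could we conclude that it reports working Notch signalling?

Best answer: You would be validating a marker by its response to one chemical. When a chemical shifts two connected signals, a readout can follow the unintended one very reproducibly. Plant biologists face this ambiguity with repeated iodide treatment, which scavenges peroxide but also, for reasons unknown, raises the superoxide signal in petals. Either change might account for the altered cell shapes.

Your two signals are Notch cleavage and the calcium influx preceding it. A marker that followed only calcium could pass a lot whose Notch signalling was defective.

DAPT at your dose reduces Yoda1-evoked influx by about 30% itself, so your proposed result would not demonstrate Notch activity. While developing the assay, measure calcium with fura-2, with and without DAPT, on your intended schedule. Test each candidate against 5 µM GI254023X too, since this ADAM10 inhibitor suppresses Notch1 cleavage without a detectable change in influx. Use HES1, HEY1 and DLL4 as positive controls, and adopt only a marker whose induction drops when cleavage is blocked and calcium is preserved.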